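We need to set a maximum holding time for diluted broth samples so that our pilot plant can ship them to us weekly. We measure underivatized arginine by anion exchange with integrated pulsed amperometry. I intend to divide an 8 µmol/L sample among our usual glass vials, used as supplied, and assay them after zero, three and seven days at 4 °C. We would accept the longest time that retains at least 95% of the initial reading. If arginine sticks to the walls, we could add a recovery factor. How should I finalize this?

Store pure water beside the sample at every time point, and run the whole design in polypropylene as well as glass. Your rule looks only for loss, whereas unwashed glass tends to add signal. It gives a peak that elutes with weakly retained arginine, worth around half a µmol/L initially and perhaps five times that after a cold week. Your sample could therefore pass while reading far too high, or while real loss is hidden.

At each time point, calibrate with fresh standards in polypropylene, because electrode response falls within days. Convert each water peak to apparent arginine, b, and calculate the expected percentage bias as 100 × b/C, where C is the true concentration. At 8 µmol/L, b must stay below 0.4 µmol/L to keep that bias under 5%. Measure it yourself, as little is known about differences between suppliers.

Accept a holding time only if the blank passes and the sample stays within 95 to 105% of its initial reading. Plan to ship in polypropylene, and leave out the recovery factor.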